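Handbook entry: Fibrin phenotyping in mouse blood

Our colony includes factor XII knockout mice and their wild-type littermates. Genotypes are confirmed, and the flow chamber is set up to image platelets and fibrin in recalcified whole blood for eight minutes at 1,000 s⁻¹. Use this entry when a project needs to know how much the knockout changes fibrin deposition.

1. Coat paired spots with 50 µg/mL collagen I for an hour. Rinse, overlay the downstream spot with about 500 pM tissue factor (TF), and block. This placement limits TF carryover.
2. Designate collagen/TF as the primary readout. Plain collagen may yield so little fibrin that both genotypes look alike. TF raises the baseline without necessarily bypassing factor XII, so it cannot be assumed to provide a negative control.
3. Titrate TF in wild-type blood with and without corn trypsin inhibitor, aiming for untreated fibrin mainly between minutes four and eight. This check matters because the evidence is limited, comes from human blood, and is mixed across laboratories. If inhibition is absent, adjust TF before comparing genotypes.
4. Recalcify just before the chamber to limit upstream clotting.
5. Image every two minutes, thresholding above platelet-bound fibrinogen so that it is not scored as fibrin.
6. Calculate Δ = wild-type coverage − knockout coverage, then Δ(with TF) − Δ(without TF). Report baselines and absolute differences, because percentages become unstable near background.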